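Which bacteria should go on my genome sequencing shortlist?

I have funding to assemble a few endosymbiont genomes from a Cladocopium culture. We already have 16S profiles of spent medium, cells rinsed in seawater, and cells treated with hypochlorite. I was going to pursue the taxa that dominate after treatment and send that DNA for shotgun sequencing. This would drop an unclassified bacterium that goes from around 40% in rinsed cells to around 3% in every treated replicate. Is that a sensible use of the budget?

Keep that bacterium on the shortlist, and sequence the rinsed material. Your rule could discard the very genome you want, because an endosymbiont can become rare after hypochlorite. The treatment may damage DNA inside the alga, or the bacterium may multiply internally while most of its cells belong to an external stage. Either effect would repeat in every replicate.

Choose candidates by comparing rinsed cells with spent medium. Then place the unclassified sequence in a phylogenetic tree. If it belongs to an obligately intracellular group such as the chlamydiae, move it up the list. Run 18S sequencing too, in case another eukaryote is its host.

Before calling any assembly an endosymbiont genome, locate the organism by fluorescence in situ hybridization, using a specific probe, an antisense control and orthogonal confocal views. Until then, quote both percentages and write "closely associated, location unresolved."

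The evidence behind this caution is narrow, and the DNA damage is unproven. Ordinary surface bacteria also decline with bleach, so your candidate could still turn out to be one.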